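**Advice for users submitting worm RNA**

Seeing few neurons in a Golgi-Cox preparation, a hasty reader might blame weak staining and turn up the heat. With unfixed, previously frozen human brain, that makes things worse. The tissue consumes itself when warm, probably before the metal stain has soaked through, and it stains more fully in number of cells when kept in ice water.

The general point is that a treatment which works slowly must compete with the specimen's own decay.

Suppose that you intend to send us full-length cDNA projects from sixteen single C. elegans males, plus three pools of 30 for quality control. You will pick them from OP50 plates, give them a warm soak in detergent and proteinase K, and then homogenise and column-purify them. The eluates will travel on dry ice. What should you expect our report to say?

This plan also lets a reagent work its way into warm, unstabilised tissue, giving decay a head start. The soak corresponds to the staining bath, and long transcripts to the neurons. Nucleases are the probable culprits, though this hasn't been established. Expect the pools to show acceptable concentrations but RNA Quality Numbers around 5. Individual libraries are liable to be short and weighted toward 3′ ends, which can resemble biological variation.

Brain slabs must stay whole, so staining relies on cold, but worms can be smashed at once. Predigestion damages their RNA however you homogenise afterwards, and it adds no yield. Bead-milling alone leaves the RNA essentially intact.

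We suggest starting with 350 µL of RLT containing 1% beta-mercaptoethanol and one 5 mm steel bead per tube. Add washed worms and mill straight away, unheated, for two rounds of 2 minutes at 20–30 Hz, then spin and purify. Send the pools first, aiming for scores of at least 8, because one worm gives too little RNA for us to grade dependably.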